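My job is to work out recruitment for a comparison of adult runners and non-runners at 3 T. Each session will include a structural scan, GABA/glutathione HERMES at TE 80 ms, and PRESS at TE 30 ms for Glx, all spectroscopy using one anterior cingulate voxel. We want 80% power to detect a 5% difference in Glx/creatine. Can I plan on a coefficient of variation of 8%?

Assumed variability has to belong to the measurement actually used, or unbudgeted error eats the power. Seeing HERMES makes me pause, because its unsubtracted sum can give more variable adult Glx than its GABA difference spectrum, and can track linewidth, possibly through overlap. Neither reliably ranks people like short-TE PRESS, even after rescaling. Reports conflict, so I would check that locally if I were using either.

But our Glx comes from PRESS at 30 ms, and no HERMES estimate enters the comparison. About 6–8% is the expected range for that method in this region, so my figure is reasonable. At two-sided α = 0.05, I get 16 × (8/5)², or about 41 per group. I will request 82 completed scans, with our usual allowance for dropouts.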